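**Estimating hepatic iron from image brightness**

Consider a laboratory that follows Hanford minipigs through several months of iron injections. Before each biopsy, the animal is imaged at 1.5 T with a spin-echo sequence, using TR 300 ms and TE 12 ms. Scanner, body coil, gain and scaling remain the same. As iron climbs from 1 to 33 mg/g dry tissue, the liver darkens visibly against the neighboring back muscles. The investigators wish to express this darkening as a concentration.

The appropriate starting point is the liver's own mean signal, S. Fit ln(iron) = a + b × S to the biopsies, then calculate concentrations as exp(a + b × S).

Dividing by muscle is tempting, but a reference improves precision only when it removes more variation than it introduces. On a stable instrument it may do the reverse, notably at short TR and below about 34 mg/g. Muscle earns a narrow advantage only around TR 1200 ms. As this guidance has had little validation, laboratories should compare both measures' prediction errors in animals kept out of the fit.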